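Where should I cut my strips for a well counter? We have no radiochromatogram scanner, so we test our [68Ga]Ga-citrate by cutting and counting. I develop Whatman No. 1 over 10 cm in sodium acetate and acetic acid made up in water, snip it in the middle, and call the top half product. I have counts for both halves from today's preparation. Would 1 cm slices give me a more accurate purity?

**Best answer:** Change the strip material, because thinner slices cannot separate things that land in the same place. On Whatman in that buffer, free 68Ga can leave one band near Rf 0.2 and another near 0.95, right with gallium citrate. Your top tube may contain impurity wherever you cut, making the batch look too good.

Use iTLC-SG with about 0.1 M each of sodium acetate and acetic acid. Free gallium should sit near 0.1 and product near 0.9, so your midpoint cut becomes suitable. Count both pieces in the same geometry and within the counter's linear range, subtract background, and correct to a common time. Purity (%) is then 100 × top / (top + bottom).

Run another iTLC-SG strip in acid-citrate-dextrose solution A, for which colloid (%) is 100 × bottom / (top + bottom). Free gallium moves up with the product here, so this strip measures only colloid. Don't subtract that from the purity, which already allows for it.

Results elsewhere are inconsistent, so test this yourself. Slice up a strip of plain generator eluate run in acetate on each support. Any activity above background at the product position disqualifies that system.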